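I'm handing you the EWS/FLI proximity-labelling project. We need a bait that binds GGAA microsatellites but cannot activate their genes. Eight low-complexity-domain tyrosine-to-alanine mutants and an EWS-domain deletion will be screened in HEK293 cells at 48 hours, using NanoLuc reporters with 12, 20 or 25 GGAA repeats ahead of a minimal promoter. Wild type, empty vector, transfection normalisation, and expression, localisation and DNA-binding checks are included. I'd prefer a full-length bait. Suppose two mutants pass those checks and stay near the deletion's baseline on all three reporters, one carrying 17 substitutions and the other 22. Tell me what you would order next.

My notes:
Two full-length candidates, both quiet, and the tempting order is the 17-substitution ligase fusion for proteomics, since it is closer to wild type. What I need, though, is a protein that sits on genomic microsatellites without switching on their genes. So far I would have luminescence from plasmids in HEK293 cells.

Could the silence be trivial? A missing, cytoplasmic or non-binding protein would look the same, but the checks cover those. Could repeat length hide activity? Twelve might be too short to respond well, but 20 and 25 sit in the range where wild type should work strongly. NanoLuc is sensitive and accumulates over 48 hours, so simple failure to detect reporter transcription seems unlikely too.

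What I can't dismiss is that all three reporters ask the same question. They test activation next to a minimal promoter on poorly chromatinised DNA. Endogenous microsatellites often act as distant enhancers, where EWS/FLI assembles in multiple copies, recruits BAF and opens chromatin in a Ewing cell's cofactor environment. That depends cooperatively on the remaining tyrosines, and both mutants keep a substantial number. A weakened domain could fall below the threshold on a plasmid yet exceed it at a native locus. Matching the deletion here doesn't establish equivalence there, and 22 substitutions aren't automatically safe either. If the bait still activates, I would be cataloguing the very coactivators it was meant to lack, and interpreting them backwards.

I'll order knockdown-resistant lentiviral versions of both mutants, wild type and the deletion, all as the intended ligase fusions, plus empty vector, for rescue in A673 cells depleted of endogenous EWS/FLI. At near-native expression, I'll measure NR0B1 and several other microsatellite-driven transcripts, with occupancy at the same loci to show that silence isn't lost binding. Residual activity is a real risk, though I couldn't call it more likely than not. Proteomics waits for that result. I'll take the least substituted mutant that binds and stays silent, or the deletion if only it qualifies.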